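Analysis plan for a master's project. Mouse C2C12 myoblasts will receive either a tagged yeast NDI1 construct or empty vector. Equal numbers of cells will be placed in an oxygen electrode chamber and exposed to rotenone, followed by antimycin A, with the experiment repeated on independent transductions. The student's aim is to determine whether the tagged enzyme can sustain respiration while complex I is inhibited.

A hasty result would credit NDI1 with all oxygen use remaining after rotenone, including nonmitochondrial consumption. We will therefore subtract the antimycin rate and compare the remainder with empty vector, paired by transduction.

Claiming normal redox signaling would also require matrix measurements, given that NDI1 inverts the matrix reactive oxygen species response of acutely hypoxic mouse glomus cells. Our endpoint is electron flow to oxygen, which the electrode measures. We will use respirometry alone and declare the construct functional if its corrected rate consistently exceeds the control's.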